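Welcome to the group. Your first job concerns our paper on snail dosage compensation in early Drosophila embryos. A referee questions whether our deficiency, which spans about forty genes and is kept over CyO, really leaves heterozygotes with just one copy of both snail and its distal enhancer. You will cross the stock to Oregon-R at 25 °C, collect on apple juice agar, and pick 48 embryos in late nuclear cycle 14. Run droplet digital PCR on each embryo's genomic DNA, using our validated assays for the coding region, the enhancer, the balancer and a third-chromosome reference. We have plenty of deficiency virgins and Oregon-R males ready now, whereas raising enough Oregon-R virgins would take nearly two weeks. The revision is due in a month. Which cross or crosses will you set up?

We can start deficiency virgins with Oregon-R males today, so let's see whether anything would make us wait for the reciprocal. Our cross gives roughly 24 embryos carrying the deficiency and 24 carrying CyO, each with a paternal Oregon-R chromosome. The balancer assay sorts them independently of the snail result, and the CyO siblings provide our two-copy control.

The natural worry is that mothers missing about forty genes may provision their eggs differently. That could matter if we were measuring expression, but we are counting genomic DNA, and both classes share the same mothers anyway. Could maternal DNA distort the count? By late cycle 14 we have roughly six thousand nuclei, a typical figure, against a few polar body genomes, and maternal RNA and mitochondrial DNA are not templates for these assays.

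We might also wonder whether snail and the reference replicate at different times. By late cycle 14, euchromatic replication is essentially finished, and any remaining bias would affect equally staged siblings alike. The controls do carry a rearranged chromosome, but inversions do not themselves change copy number, and if a CyO variant defeated one of our validated assays, we would see it directly against the third-chromosome reference. Nor should we lose the deficiency class before picking, since these heterozygotes survive to adulthood in the stock.

If both sequences are deleted, we expect coding and enhancer ratios near 0.5 in embryos without CyO and near 1 in their siblings. If the enhancer lies outside the deletion, its ratio will stay near 1 in both. The deletion has the same endpoints whichever parent supplies it, so the reciprocal would use nearly half our month to answer the same question.

We can be very confident in the single cross. We will set up deficiency over CyO virgins with Oregon-R males today and run the 48 embryos as planned.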